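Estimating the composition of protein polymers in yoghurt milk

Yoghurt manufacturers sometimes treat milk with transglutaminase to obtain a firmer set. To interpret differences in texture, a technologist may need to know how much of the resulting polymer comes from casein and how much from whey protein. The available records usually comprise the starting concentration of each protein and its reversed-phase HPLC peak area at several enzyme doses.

The calculation is a mass balance. If C and W are the concentrations of casein and whey monomer consumed, the whey share of the converted protein is W/(C + W). Everything turns on how W is obtained.

Subtracting peak areas is useful for estimating C, but can make W zero or negative even when whey protein has reacted. The polymer is then wrongly described as pure casein. Cross-linked products are thought to emerge beneath the whey peaks, although their identity and contribution remain uncertain. Little overlap is needed: if converted casein is twice as plentiful as whey protein and gives the same detector response, a twentieth of it would conceal the loss of a tenth of the whey protein.

Obtain W by electrophoresis instead. Run all doses and an identically heated enzyme blank on a non-reducing 4–20% SDS gel, and measure the whey monomers by calibrated densitometry. W is the concentration in the blank minus that in the treated milk. It may be negligible under some conditions, but where only chromatograms exist, the whey share should be recorded as undetermined.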